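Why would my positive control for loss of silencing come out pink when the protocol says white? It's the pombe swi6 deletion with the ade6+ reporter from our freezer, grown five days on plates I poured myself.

Pink may well be the right result. Deleting swi6 relieves silencing, but ade6+ inserted at the centromere doesn't always express as well as it does at its own locus, so these strains are often light pink. Check whether your native ade6 allele matches the protocol's, since desilenced strains tend to be nearly white with ade6-m210 but pink with ade6-DN/N. That may not hold in every lab, so if the alleles differ, plate the protocol's strain beside yours. Five days also gives more pigment than three or four, especially if the plates then sat in the fridge.

The next suspect is the medium, since less adenine gives deeper color and yeast extract varies between lots. Check your recipe against the protocol. The usual choices are YE with no added adenine, or minimal medium with about 7.5 to 10 mg/L, with other supplements at normal levels. Less likely is a mixed or mislabeled stock, particularly if the colonies vary in color.

To tell these apart, streak your control beside the silenced parent and a true ade6+ strain, on your plates and a borrowed batch. Grow at 30 to 32 °C and score well separated colonies on days three and four. If it is white only on the borrowed plates, repour with their recipe and yeast extract. If it is mixed or as dark as the parent, check single colonies for the deletion by PCR, and thaw another vial if needed.

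If it is uniformly pink and clearly different from the red parent, carry on, and use that shade as your standard for loss of silencing in strains with the same ade6 allele.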